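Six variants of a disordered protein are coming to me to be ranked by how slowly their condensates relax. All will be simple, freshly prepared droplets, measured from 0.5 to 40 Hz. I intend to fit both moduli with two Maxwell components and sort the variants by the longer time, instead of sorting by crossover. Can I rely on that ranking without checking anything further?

Yes, this is a workable fit for such droplets in this band. And yes, it addresses a real problem: in some disordered polymer mixtures, the inverse crossover sits closer to the fast time, once η₀/η₁ is past a quarter or so. Variants on opposite sides of that ratio could swap places.

Each fitted time still needs checking, though. I will fit G* = Σ iωηₖ/(1 + iωτₖ) with one term as well as two, keeping the single time wherever one is enough. Most importantly, I will refit without the lowest one or two frequencies and see whether the slow time τ₁ holds. My sweep starts near 3 radians per second, so anything longer than about 0.3 seconds lies outside it. An unstable or out-of-range value needs lower frequencies, or else it is only an apparent time. Tracking beads will test the total viscosity.

Nobody has yet shown that τ₁ captures true network reconfiguration better, so my column heading will be "slow relaxation time". I will rank the values that pass, show their uncertainties, and leave indistinguishable variants tied.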